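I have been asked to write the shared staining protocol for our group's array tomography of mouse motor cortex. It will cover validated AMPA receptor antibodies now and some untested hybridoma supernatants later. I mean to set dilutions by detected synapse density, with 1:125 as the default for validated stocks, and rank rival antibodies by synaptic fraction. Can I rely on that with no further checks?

Yes, density is the right default guide. With some validated glutamate receptor antibodies in mouse cortex, it falls two- to eightfold over a roughly 100-fold dilution that hardly affects the fraction. Yes, too, ranking antibodies to the same target by fraction tracks expert opinion well, usually even for supernatants of unknown concentration.

But I cannot fix 1:125 blindly, since it can already miss almost half the detections. Nor has a flat fraction been established for untested antibodies.

Each reagent therefore needs a short series: working strength, five times weaker, 25 times weaker and none, with reference and settings unchanged. I will estimate chance by sliding the reference a few micrometres. When the fraction stays within about 15 points and far above chance, and the blank is almost clear, we use the weakest dilution that retains density. Otherwise we titrate individually and compare only reagents that plainly beat both controls. Density will break near-ties only after titration.

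I will make this series mandatory and approve each winner after image review and knockout staining.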